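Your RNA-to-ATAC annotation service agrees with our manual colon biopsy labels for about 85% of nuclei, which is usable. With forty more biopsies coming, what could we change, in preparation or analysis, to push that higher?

The biggest gain will probably come from a better-matched reference and labels set at a resolution ATAC can support. I can't see your runs here, so start with a confusion matrix of manual against transferred labels, split by biopsy, and compare fragment counts and TSS enrichment for agreeing and disagreeing nuclei.

Most often, disagreements fall between neighbouring states, such as stem and transit-amplifying cells, stages of colonocyte maturation or T cell subsets. Annotate epithelial, immune and stromal compartments first, then transfer labels within each, merging subtypes that have no distinguishing peaks. Voting among nearest neighbours in the ATAC embedding also steadies noisy calls.

If whole clusters disagree, or errors concentrate in inflamed biopsies, suspect the reference. Use one matched for colonic region and disease state, ideally from nuclei. If the service accepts custom references, running multiome on three or four representative biopsies would be the best investment, because it supplies matched RNA and a direct test of the transfer. Otherwise, you could use those data for bridge integration in Seurat.

If the disagreeing nuclei have low counts or mixed lineage markers, tighten QC. Reasonable starting points are 2,000 to 3,000 unique fragments, a TSS cutoff chosen from each sample's distribution, and doublet removal per library with AMULET. Check that filtering doesn't selectively remove lymphocytes, and sequence deeper only where duplication is still low.

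At the bench, freeze biopsies promptly and consistently, titrate lysis on spare tissue, and wash out mucus and debris before loading. Mix clinical groups across prep days, and try any change on a few biopsies before committing all forty.

Bear in mind that manual labels are imperfect too, so 85% agreement may be near the ceiling for fine subtypes. Have someone review the disputed groups against marker tracks without knowing which label came from where. I'd aim for about 95% on broad lineages and give uncertain nuclei only their parent label.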